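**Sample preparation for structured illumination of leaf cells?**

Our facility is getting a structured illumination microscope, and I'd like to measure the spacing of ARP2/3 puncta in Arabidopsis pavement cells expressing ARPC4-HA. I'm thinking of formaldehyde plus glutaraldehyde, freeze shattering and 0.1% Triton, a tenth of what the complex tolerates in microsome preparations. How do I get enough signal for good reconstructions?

**Best answer**

The biggest gain comes from keeping the complex in the cells. People's experience of staining ARPC4-HA is that it is lost in detergent solutions unless the tissue first goes into the crosslinker MBS. The microsome figure doesn't make your lower Triton concentration safe, and better optics cannot recover protein that has washed away.

Make up PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton and no Tris, glycine or thiols. Add MBS fresh from dry DMSO to 400 µM and soak the shoots for 20 minutes at room temperature. Follow with an hour in the same buffer containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Then wash, shatter and use your 0.1% Triton, in PBS, for an hour.

Co-stain actin so that you can find cells the antibodies reached, and bring untagged leaves to judge background. Patchy, granular labeling is normal. Book the microscope for within two days of the last wash, and collect your stacks from cracked, vacuolated cells.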